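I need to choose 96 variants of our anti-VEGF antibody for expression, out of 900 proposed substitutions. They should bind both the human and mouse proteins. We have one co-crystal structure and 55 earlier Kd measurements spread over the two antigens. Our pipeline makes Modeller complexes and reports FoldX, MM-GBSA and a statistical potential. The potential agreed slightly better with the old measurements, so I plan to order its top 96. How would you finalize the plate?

A plate ordered today could be filled by the wrong score. Your comparison shows only which score does best on Modeller's structures. FoldX's correlation can be up to about twice as high with another builder, even from the same template. Minimizing, repairing side chains and averaging cannot be trusted to remove a builder's consistent errors. Settle this on the measured variants first.

1. Most importantly, rebuild those variants and the parent in Rosetta as well as Modeller. Make about 20 models per complex with each, using one template and the same subsequent minimization.
2. Run all three scores on both collections, each with its usual preparation, such as FoldX repair. Take the mean for each complex and correlate it with ΔG = RT ln Kd.
3. Plot correlation against the number of models averaged, resampling models for error bars. Build more if it is still climbing at 20. Use pairwise heavy-atom RMSD to see whether either builder is producing near copies.
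4. Inspect human and mouse results separately before combining them. A builder can shift scores for one antigen enough to reverse the pooled trend.
5. Find the best correlation your assay allows. Add independent Gaussian noise, matching your experimental error, to two copies of the measured ΔG values, correlate them, and average over many repeats.
6. Compare the six builder and score combinations by bootstrapping over variants. Confirm the leader on variants you set aside before choosing.

Then process the 900 proposals with that exact combination. Rosetta's advantage rests on little evidence, so follow your own comparison if it favors Modeller. Spread the 96 wells across many well-scoring positions and residue types, because even a useful ranking gets many individual variants wrong. Any substitution likely to change the binding orientation may need docking, since both builders inherit the crystal pose.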